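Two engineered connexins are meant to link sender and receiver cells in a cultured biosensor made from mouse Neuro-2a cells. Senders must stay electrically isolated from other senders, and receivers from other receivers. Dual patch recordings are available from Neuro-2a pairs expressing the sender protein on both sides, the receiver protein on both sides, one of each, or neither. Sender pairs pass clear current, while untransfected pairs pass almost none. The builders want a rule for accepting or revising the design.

The rule follows from how the current arises. Each cell supplies hemichannels, and these must dock and open before current can cross. With N docked channels, open probability P and single-channel conductance γ, the added conductance is N × P × γ. Including background conductance g₀, the junctional current at a voltage difference V is

I = (g₀ + N × P × γ) × V.

These terms can depend on the host as well as the protein. That matters when selectivity is measured in Xenopus oocytes for use in mammals, because self-coupling in the first can be undetectable in the second. An oocyte positive then needs mammalian testing before any redesign. Here, both the recordings and the biosensor use Neuro-2a cells. No change of host separates measurement from use, and the ordinary reading applies.

First, take the change in current in the unstepped cell at the largest voltage difference, and divide its magnitude by that difference to obtain g for each pair. Inspect small steps too, since large voltages can close channels.

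Second, estimate g₀ from the untransfected pairs. The difference g − g₀ estimates what the introduced protein contributes.

Third, compare each of the three transfected conditions with that background, using rank-sum tests adjusted for multiple comparisons, and put a confidence interval on each difference. Count each cell pair once, because repeated sweeps are not independent.

Fourth, translate the design into requirements. Signalling requires g − g₀ to be usefully large for sender–receiver pairs. Isolation requires both same-protein conditions to remain at background, with upper confidence limits below the leak the sensor can tolerate.

Finally, apply those requirements. If the comparison confirms the clear current between senders, their protein forms working channels with itself in the cells where it will be used. It should be redesigned, and its replacement put through the same four conditions.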